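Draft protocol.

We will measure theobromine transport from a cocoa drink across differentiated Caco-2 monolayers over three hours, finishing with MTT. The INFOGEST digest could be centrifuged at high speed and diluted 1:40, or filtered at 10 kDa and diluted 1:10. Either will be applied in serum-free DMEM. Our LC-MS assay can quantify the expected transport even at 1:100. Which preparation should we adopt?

Comments. Losing signal at 1:40 is the obvious objection, but your assay has sensitivity to spare. The more important difference is that one option gives the measuring cells a stronger exposure. Larger doses can injure the system and distort the very process under study. A large barium chloride injection into mouse muscle kills more of the stem cells being followed and makes their activation look slow, although eventual repair appears normal.

Here the stronger digest could open the monolayer and inflate theobromine absorption. Despite removing intact enzymes, 10 kDa filtration can leave a digest that sharply lowers transepithelial resistance (TEER) at 1:10, usually with normal MTT. Centrifuged digest is generally tolerated at 1:40, so take the first option. Results elsewhere are mixed, and polyphenol-rich cocoa needs its own validation.

1. Process a water digest alongside the cocoa, and dilute both 1:40. Do not shorten this to 1:30.
2. Measure TEER immediately before and after three hours, including medium-only wells.
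3. Divide each treated after-to-before ratio by the control ratio. Require at least 80% for this and for viability, or dilute further.
4. If you later need 1:10, filter at 3 kDa and repeat the pilot. Tolerance of 1:5 depends on the food.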